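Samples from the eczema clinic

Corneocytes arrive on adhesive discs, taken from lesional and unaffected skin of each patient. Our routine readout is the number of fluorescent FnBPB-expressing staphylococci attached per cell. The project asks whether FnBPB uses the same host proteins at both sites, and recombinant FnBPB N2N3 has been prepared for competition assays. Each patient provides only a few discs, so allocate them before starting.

1. Reserve discs for ClfB N2N3 first. It shares ligands with FnBPB and gives the more interpretable block. FnBPB's own fragment can leave adherence intact and generate aggregates, possibly by linking to FnBPB on the bacteria. Leaving out zinc is no safeguard.
2. Pilot both skin sites from three or more patients. The evidence for this effect is slim and comes from healthy skin, whereas eczema exposes extra corneodesmosin.
3. Cut discs to provide buffer, ClfB, FnBPB and ClfA treatments. ClfA reveals nonspecific effects of added protein.
4. Hold all domains at 6 µM for a fair comparison. After 40 minutes at room temperature, rinse and incubate with bacteria for an hour at 37 °C. Use a strain without redundant adhesins, plus an adhesin-negative background control.
5. On coded images, score both totals and the proportion aggregated on at least ten cells per treatment. Fresh aggregates warn that an unchanged total may hide successful ligand coverage.
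6. Express each patient's treated mean as a percentage of the matching buffer mean. A fall with ClfB, absent with ClfA, indicates overlapping ligands at that site. It cannot separate loricrin from corneodesmosin, because ClfB binds both.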